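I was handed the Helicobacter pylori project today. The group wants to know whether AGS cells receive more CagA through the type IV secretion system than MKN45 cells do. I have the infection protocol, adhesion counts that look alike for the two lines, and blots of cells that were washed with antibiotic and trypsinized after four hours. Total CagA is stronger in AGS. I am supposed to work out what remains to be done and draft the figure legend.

What could be in that band? Trypsin cannot reach injected CagA, but it also cannot reach CagA in engulfed bacteria. H. pylori stays mostly outside, yet one line could take up several times more despite matching adhesion. Pooled CFU would hide that, so I need separate counts.

I will run slides beside new blots with identical medium, dose, and timing, plus an early sample before the cells change shape. Surface antibody goes on first. After fixing and permeabilizing, I will stain all bacteria in another color, along with CagA and actin. Bacteria lacking the first color are inside. About 150 cells per condition, spread across independent infections, should do.

Then I will see whether the AGS-to-MKN45 band ratio follows the ratio of internal bacteria per cell. I will also blot for phosphorylated CagA, since that modification requires host kinases.

If the band tracks uptake, my legend will say more cell-associated CagA with more internalization, leaving extra injection unresolved. Similar or negligible uptake would leave injection a fair reading. I cannot assume either outcome for these lines.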